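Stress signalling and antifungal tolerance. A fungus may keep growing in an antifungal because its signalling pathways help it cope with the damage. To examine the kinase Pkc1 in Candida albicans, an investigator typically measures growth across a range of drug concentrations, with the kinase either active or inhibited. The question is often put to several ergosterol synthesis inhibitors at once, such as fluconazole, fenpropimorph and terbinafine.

A hasty survey using only cercosporamide could conclude that terbinafine tolerance does not need Pkc1, although genetic impairment of the kinase causes hypersensitivity. This relatively selective inhibitor works with the other two drugs, yet can fail with terbinafine and reportedly shields hypersensitive mutants from it. Compatibility must therefore be checked drug by drug, even within one pathway.

For terbinafine, use staurosporine. Titrate it alone from about 5 to 1,000 ng/mL, choosing the highest dose that leaves roughly 90% growth. Incubate terbinafine gradients with and without it for 48 hours at 30°C. Divide blank-corrected OD600 by the corresponding terbinafine-free control, then compare the lowest concentrations giving 80% inhibition. A decrease supports a role for Pkc1, but staurosporine affects many kinases, so proof requires genetics.

The evidence for incompatibility is limited and its mechanism unsettled. Check your own pair by looking for improved growth at inhibitory drug concentrations, or rescue of a hypersensitive strain. Enhancement of another antifungal shows only that the inhibitor is active.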